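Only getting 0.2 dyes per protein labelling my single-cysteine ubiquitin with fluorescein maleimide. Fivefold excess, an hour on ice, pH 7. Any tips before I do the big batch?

Most likely the cysteine is partly oxidised, or leftover reductant is consuming the dye (even TCEP interferes). Reduce with 5 mM DTT for 30 minutes, desalt thoroughly into degassed HEPES pH 7.2 with 1 mM EDTA, and label immediately. Use 50 to 100 µM protein and fivefold dye, freshly dissolved in dry DMSO, for two hours at room temperature in the dark. Quench with DTT.

Check the measurement too. Read fluorescein at pH 9, and get protein concentration from a gel against ubiquitin standards, because the dye swamps ubiquitin's weak A280. Intact mass is better still.

Try a small aliquot first. If labelling stays low despite Ellman's showing one free thiol, replace the dye. If the thiol only appears after denaturation, move the cysteine.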